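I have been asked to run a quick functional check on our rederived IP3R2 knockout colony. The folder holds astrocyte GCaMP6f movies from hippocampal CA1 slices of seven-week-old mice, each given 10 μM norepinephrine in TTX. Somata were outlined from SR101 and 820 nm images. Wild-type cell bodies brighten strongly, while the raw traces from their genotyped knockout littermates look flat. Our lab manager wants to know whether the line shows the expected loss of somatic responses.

Is a responder count enough? I would distrust one in the ventral tegmental area, where most knockout somata may keep a smaller, sustained response, so that counts conceal much of the genotype difference. Even wild-type results there are mixed between labs and need confirming locally.

These slices are from CA1, however, where deleting IP3R2 largely silences somatic responses of this kind. The littermates also show that the drug arrived and the preparation works. The ordinary count answers the question.

I will keep the existing outlines, calculate (F − F0)/F0 against the pre-drug mean, and count somata that exceed their baseline mean by four standard deviations during the minute after onset. For slices without a detectable onset, I will use the wild-type timing. Then I will report the responding fraction for each mouse alongside a few traces.

If the numbers match what the movies suggest, I will tell our manager that the line shows the expected somatic loss. I will word that for hippocampal cell bodies, since those are what we measured.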